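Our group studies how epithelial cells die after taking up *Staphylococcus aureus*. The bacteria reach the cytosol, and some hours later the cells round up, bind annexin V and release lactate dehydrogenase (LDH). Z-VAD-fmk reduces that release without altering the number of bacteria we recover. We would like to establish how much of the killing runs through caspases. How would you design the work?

Your bacteria are in the cytosol of epithelial cells, which is where their secreted protease staphopain A promotes apoptosis-like death, and Z-VAD-fmk inhibits that protease. Crediting all the protection to caspases could therefore overstate their role, even after allowing for host cathepsins and calpains. Expect roughly four-fifths of six-hour lysis to depend on the enzyme, so incomplete inhibition could still protect substantially. Invasion, phagosomal escape and early replication proceed without it, which is why your counts would show nothing.

I would work in this order.

1. Confirm that your strain secretes staphopain A.
2. Measure the purified enzyme's activity on a fluorogenic substrate across a drug series covering your working concentration. Use vehicle for full activity, no enzyme for background and E-64 as the positive control for inhibition. E-64 is the stronger inhibitor, so switching to E-64d in cells would also be ambiguous.
3. Set up the central comparison, with wild-type, protease-deficient and complemented strains each given drug or vehicle. Deduct matched uninfected values, then calculate protection as 1 − (drug LDH / vehicle LDH). Protection remaining with the mutant requires another target. Protection that vanishes could reflect direct inhibition or caspases working downstream. Protease added to the medium cannot replace these infections, because the bacteria must be in the cytosol.
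4. Keep collecting samples until the mutant produces enough lysis for a reliable ratio. Its killing is delayed and may catch up by ten hours.
5. Measure the caspase contribution with knockout cells, and use live imaging to see whether activation precedes membrane rupture. Staphopain-driven death includes late caspase activation, which does not prove a causal role.

Direct inhibition rests on purified-enzyme evidence, and its share of cellular protection is unknown. The drug-by-strain comparison and knockouts are reasoned controls whose outcome you will need to establish. Until then, report the percentage reduction and time, and state that inhibition of both caspases and staphopain A prevents a conclusion of caspase dependence.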